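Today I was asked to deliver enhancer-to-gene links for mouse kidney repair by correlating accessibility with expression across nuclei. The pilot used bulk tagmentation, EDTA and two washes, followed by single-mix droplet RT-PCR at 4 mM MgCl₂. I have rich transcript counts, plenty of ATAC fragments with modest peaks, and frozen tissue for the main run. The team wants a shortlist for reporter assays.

Those links depend on fragments reflecting accessibility. At this magnesium level, carried-over Tn5 and adapters probably generate background after lysis, which would weaken my correlations however deeply we sequenced. Before the main run, I will keep 4 mM and premix unamplifiable decoy DNA (1 µM final) to capture Tn5, plus a 3′-blocked adapter complement (0.5 µM final) to curb mispriming. I cannot assume success in kidney, so I will first confirm, at equal depth, that RNA yield holds and the fraction of reads in peaks approaches a 2 mM control.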